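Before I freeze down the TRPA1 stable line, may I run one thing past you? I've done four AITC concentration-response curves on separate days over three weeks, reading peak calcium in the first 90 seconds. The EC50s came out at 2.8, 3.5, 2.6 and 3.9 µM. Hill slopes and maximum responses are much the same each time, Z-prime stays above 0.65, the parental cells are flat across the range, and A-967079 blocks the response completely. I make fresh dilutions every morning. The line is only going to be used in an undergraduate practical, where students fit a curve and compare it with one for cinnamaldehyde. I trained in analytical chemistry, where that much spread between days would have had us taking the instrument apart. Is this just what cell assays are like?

Yes, this is what cell assays are like, and yours is a very well-behaved one. Your EC50s average 3.2 µM and span only 1.5-fold, where two- to threefold between days is commonly accepted. Cell density, channel expression, dye loading and temperature all shift a little from day to day. With steady slopes and maxima, that Z-prime and clean controls, there's nothing to chase.

Go ahead and freeze it down, with enough early-passage vials to start each year's class from a fresh thaw. In the handout, I'd tell students to expect an AITC EC50 of roughly 1 to 10 µM, allowing for their pipetting. Cinnamaldehyde is considerably less potent, so take its dilution series up to about 1 mM to help them fit the top of the curve.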